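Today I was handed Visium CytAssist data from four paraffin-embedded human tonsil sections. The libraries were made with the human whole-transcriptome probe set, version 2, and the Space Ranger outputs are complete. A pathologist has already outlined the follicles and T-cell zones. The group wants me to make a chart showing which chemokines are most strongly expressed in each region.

This chart compares different genes, so I need to know what feeds each total. These are spots rather than cells, but as in Flex, most genes are read by three probe pairs added together. One pair can outyield another a hundredfold, and a chemokine carried by one could look about threefold scarcer than its equal carried by three.

I will therefore start with the raw probe-level matrix, pooling tissue-covered spots from every section. I will average each probe over those spots, zeros and all, and express the result relative to its gene's top probe. Anything under 0.2 comes out, giving one list for all sections. Each spot's gene value will be the retained counts divided by the retained probe number, followed by normalization.

I should also try 0.1 and 0.3, and distrust ratios for faint genes. The leading CXCL13 probe ought to light up follicles, and I will map rejected probes in case they mark small niches. Since I cannot assume this improves accuracy, I will chart ordinary sums too and mark disagreements.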